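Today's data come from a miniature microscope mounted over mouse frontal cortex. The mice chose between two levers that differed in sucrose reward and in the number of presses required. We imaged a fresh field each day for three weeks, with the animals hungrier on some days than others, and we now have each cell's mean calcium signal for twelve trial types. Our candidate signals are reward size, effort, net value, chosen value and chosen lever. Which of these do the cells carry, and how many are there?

Start by pooling days with similar preferences. Centre responses and candidates, scale them to unit length, and add mirrored responses to allow either sign. Run spherical k-means, and check that clustering exceeds that in category-free simulations. Then, for each candidate subset, assign every cell to its nearest signed variable. Score agreement with the clusters by adjusted mutual information, or AMI: mutual information minus its chance expectation, divided by the larger entropy minus that same expectation.

You will want to read the count off the highest score. But reward and net value are correlated, so their clusters are neighbours. Changing hunger smears them, and they probably merge. The chance correction also penalises extra variables. Four real signals could look like two, although evidence on the size of that shortfall is thin.

So settle the count separately. Regress responses on the candidates, adding variables while each explains at least another 5% of responses. Then let AMI pick the best subset of that size. To check, simulate known signals with your correlations, noise and daily drift, and count how many return.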